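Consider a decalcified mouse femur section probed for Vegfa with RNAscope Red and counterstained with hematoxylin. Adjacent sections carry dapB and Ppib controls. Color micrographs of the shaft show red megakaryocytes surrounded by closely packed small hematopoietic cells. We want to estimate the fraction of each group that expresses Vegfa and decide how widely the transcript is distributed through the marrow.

The usual estimate divides visibly red cells by all cells, but it wrongly assumes that dots are equally visible everywhere.

Let p be the fraction of a group carrying signal, and v the chance that such a cell looks red. Brightfield measures p × v. For a large, heavily labeled megakaryocyte, v is near one. For a small cell whose few dots lie among dark nuclei, v is lower. A low count could therefore mean either rare expression or poor visibility, and counting more fields cannot distinguish them.

We need a reading less affected by hematoxylin, and the precipitate's own fluorescence supplies one. Rephotograph the same fields through a TRITC/Cy3 filter and count fluorescent dots within brightfield outlines, rejecting diffuse or green-channel signal. Set thresholds on identically imaged dapB, and check Ppib before recording any cell as not detected.

The fluorescence-positive fraction estimates p. The number positive only in fluorescence, divided by all fluorescence positives, estimates 1 − v. Calculate this for each group, because existing support for masking is only qualitative.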